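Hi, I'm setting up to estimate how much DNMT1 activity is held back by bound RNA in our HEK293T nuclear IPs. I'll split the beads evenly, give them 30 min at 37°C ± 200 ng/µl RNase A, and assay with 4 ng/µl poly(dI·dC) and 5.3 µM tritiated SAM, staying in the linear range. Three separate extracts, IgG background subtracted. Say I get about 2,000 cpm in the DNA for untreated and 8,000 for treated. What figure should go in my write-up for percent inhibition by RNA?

In the linear range, tritium incorporated into poly(dI·dC) is proportional to methyltransferase activity. Your evenly split beads carry the same amount of DNMT1 and get the same 37°C incubation, so the RNase-treated half is the reference for what that enzyme can do once accessible RNA is removed.

With those background-subtracted counts, inhibition is (8,000 − 2,000)/8,000, so the figure is 75%. Calculate it separately for each of your three extracts and report the mean and SD. You could write: "RNase A treatment increased DNMT1 activity fourfold, corresponding to approximately 75% inhibition by associated RNA relative to the treated sample."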